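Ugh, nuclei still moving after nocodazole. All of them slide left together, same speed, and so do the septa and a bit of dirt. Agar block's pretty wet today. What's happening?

Your sample is drifting. Septa and dirt wouldn't travel with the nuclei if this were transport, so it doesn't mean the nocodazole failed. The wet block is probably sliding on a film of liquid.

1. Wick away the excess with filter paper, leaving the block moist, or remount a thinner, flatter piece with less liquid. Use nocodazole medium so you don't wash the drug out.
2. Support the coverslip on spacers and tack its corners with VALAP. If the block is inverted in a dish, steady it with a small coverslip on top.
3. Let it settle for five to ten minutes, then film a septum for a minute to check that it stays put.

If it still slides, focus on a mark on the slide or dish itself. If that moves too, the stage or holder is drifting, so reseat the sample, check the clips and let the temperature settle.

Today's movies are probably salvageable if they stayed in focus. Register them in Fiji with StackReg in translation mode or Correct 3D Drift, ideally using the channel showing the septa, or subtract a septum's track from each nuclear track. Only movement relative to the septa counts. If some remains, compare it with your DMSO control, bearing in mind that cytoplasmic flow can carry nuclei without microtubules.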